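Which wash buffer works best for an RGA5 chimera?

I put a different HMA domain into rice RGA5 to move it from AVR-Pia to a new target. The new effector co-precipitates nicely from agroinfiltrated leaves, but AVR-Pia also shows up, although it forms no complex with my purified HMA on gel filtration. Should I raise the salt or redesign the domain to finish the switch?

Hold off on both, because your switch may already work. Gel filtration tested one domain, whereas co-IP captures association with any part of RGA5. Make an HMA-free RGA5 now and run it alongside wild type and chimera with each effector. If it still recovers AVR-Pia, that band does not require an HMA. Next, coexpress the chimera with RGA4 and score cell death against patches lacking effector or RGA4. A response to the new effector alone means specificity has switched, even if AVR-Pia remains on the beads.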